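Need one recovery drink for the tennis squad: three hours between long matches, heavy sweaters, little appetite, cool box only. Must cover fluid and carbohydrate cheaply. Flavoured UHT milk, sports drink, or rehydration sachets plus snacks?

Go with flavoured UHT milk, preferably low fat. It supplies roughly 100 g of carbohydrate per litre plus protein, is usually retained better than ordinary sports drink if well tolerated, and does the job of a snack for players who won't eat. Unopened cartons keep without refrigeration, so the cool box only has to make them pleasant to drink.

Give 500 ml straight after the match and another 500 ml over the next hour, finishing about 90 minutes before play. Top up with water towards 1.25 to 1.5 litres of total fluid per kilogram lost, as comfort allows. Weighing players before and after one match will give you their targets.

Milk alone is short of sodium for heavy sweaters and won't fully refuel them, so offer pretzels or salted crackers, with sweets or a banana. Aim for about 1 g of carbohydrate per kilogram per hour for the first two hours.

Sports drink is better for anyone who is lactose intolerant or feels heavy on milk, and in the final hour. A cheap version is 60 g of sugar and a quarter to half a teaspoon of salt per litre, flavoured with sugar-free squash. Sachets suit very salty sweaters, but contain too little carbohydrate unless the snacks get eaten.

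Try the routine on a hard training day first. After heavy exercise, this much milk may cause loose stools and cost fluid even in players who normally tolerate it, sometimes three or four hours later, in time for the next match. Give anyone affected less milk and more sports drink. Freeze water bottles to use as ice packs.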